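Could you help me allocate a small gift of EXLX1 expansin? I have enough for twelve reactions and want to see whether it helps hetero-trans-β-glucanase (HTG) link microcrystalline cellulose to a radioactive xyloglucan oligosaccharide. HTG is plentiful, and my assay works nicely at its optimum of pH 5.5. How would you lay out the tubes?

The standard layout puts every replicate at the optimum, where expansin's benefit can disappear however precisely you measure it. Stimulation may be strongest near 4.5 and moderate at 6–6.8.

Spend three expansin reactions each on pH 4.5, 5.5, 6.0 and 6.8, pairing them with buffer controls and inactivated-HTG blanks. Confirm the final pH and stay within linear incorporation. Compare blank-corrected rates at each pH by both subtraction and division, because slow controls magnify ratios. Keep all four values, since the pattern is too thinly documented to predict your preparation's peak.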